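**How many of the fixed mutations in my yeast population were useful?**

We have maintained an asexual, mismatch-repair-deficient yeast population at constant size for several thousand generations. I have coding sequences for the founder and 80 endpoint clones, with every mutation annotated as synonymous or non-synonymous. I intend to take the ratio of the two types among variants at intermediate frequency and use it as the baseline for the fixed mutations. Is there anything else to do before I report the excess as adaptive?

**Accepted answer**

Yes, work out which frequencies belong in that baseline. Without sex, a winning mutation takes its whole genome to fixation, mild defects included. Your baseline must account for those defects, and their signal lies in variants close to fixation. An intermediate-only ratio misses it and tends to overstate adaptation. However, rival beneficial mutations can also linger near fixation, and including them lowers the estimate. You need to tell these cases apart.

1. Tabulate pA(i) and pS(i), the numbers of non-synonymous and synonymous mutations found in exactly i clones.
2. Call i = 1–11 low, 12–60 medium (15–75%) and 61–79 high.
3. Calculate R = ΣpA/(ΣpS + 1) for each class and for all polymorphisms together.
4. Within each class, average i × pA(i) to get WA and i × pS(i) to get WS. Include values of i with no mutations.
5. Form D1 = R(low) − R(medium), D2 = WA(medium) − WA(high) and D3 = 2WA(high) − WA(medium) − WS(high) × R(all).
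6. Bootstrap entire clones. Use percentile intervals for D1 and bias-corrected accelerated intervals for the others.
7. Compute a = kA − kS × PA/(PS + 1) for both 12–60 and 12–79, where k counts fixed mutations and P counts those in the window.

If D1 is clearly above zero, prefer 12–79, provided sweeps occur. D1 shows only that harmful passengers are available, so confirm that the 12–60 estimate is positive. The wider window's advantage is less certain when D3 is also large.

If D1 is around zero, D2 negative and D3 positive, clonal interference dominates and 12–60 is preferable.

If D2 is strongly negative and D3 zero or negative, background selection dominates regardless of D1. Both estimates may be far too low. Consider asymptotic McDonald–Kreitman extrapolation, which handles deleterious polymorphisms but not beneficial ones.

Publish both estimates with their counts. These rules derive from fully linked simulations of 500 codons with benefits of 0.001–0.01, so they supply no correction factor for your genomes.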